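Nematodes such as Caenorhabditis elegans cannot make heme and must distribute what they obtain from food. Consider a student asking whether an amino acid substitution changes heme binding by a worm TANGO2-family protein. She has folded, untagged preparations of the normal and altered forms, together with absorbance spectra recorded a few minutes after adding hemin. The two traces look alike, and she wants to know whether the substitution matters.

Two proteins can look alike simply because neither has yet formed its complex. In this family, the Soret peak near 412 nm may emerge only after four hours or more with ferric hemin. The reductant dithiothreitol (DTT) can advance its appearance and raise its height. A sound comparison therefore begins with time courses under both redox conditions.

Each protein is mixed at 10 µM with equimolar fresh hemin, in the presence and absence of 5 mM fresh DTT. Samples are kept dark at 20 °C and scanned from 300 to 600 nm initially, at half an hour, and hourly until six hours have passed. Because DTT also affects free heme, protein alone and hemin alone receive identical treatment, and their buffer-corrected spectra are subtracted.

Titration follows under the more favorable condition, with enough time for any growing peaks to plateau. That interval must be measured, as present knowledge of the kinetics rests chiefly on one bacterial relative. Any difference between the forms deserves independent confirmation, and slow binding in a cuvette does not establish trafficking in the worm.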